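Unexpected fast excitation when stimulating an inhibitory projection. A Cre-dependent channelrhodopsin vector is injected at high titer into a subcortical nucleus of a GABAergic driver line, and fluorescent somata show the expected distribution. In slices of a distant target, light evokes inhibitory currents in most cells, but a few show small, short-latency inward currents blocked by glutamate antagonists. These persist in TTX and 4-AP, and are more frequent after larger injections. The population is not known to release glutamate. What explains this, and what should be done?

Suspect Cre-independent channelrhodopsin expression in a few glutamatergic neurons near the injection, given the dose dependence. Weak expression can drive release without visibly labeling somata, and persistence in TTX and 4-AP shows only that the input is monosynaptic.

1. Test for leak by injecting Cre-negative littermates with the same lot and dose, recording plenty of cells. If the currents remain, dilute five- to tenfold, reduce the volume or change preparations.
2. If those controls are clean, look for Cre-expressing glutamatergic cells, including retrogradely infected ones. Amplify the reporter with antibody and probe for Vglut1, Vglut2 and Vgat RNA. Off-target Cre calls for another driver or intersectional targeting.
3. Consider true corelease only if the currents survive low titer and labeled cells coexpress both transporter types. Confirm by deleting the glutamate transporter in that population.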